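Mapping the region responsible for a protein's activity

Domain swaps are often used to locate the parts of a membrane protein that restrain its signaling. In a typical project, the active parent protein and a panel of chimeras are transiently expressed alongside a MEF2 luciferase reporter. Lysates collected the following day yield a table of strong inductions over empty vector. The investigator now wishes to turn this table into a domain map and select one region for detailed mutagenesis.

The map can be no better than the activity ratios behind it. If the parent already saturates the response at 24 hours, a swap that triples activity may appear neutral, and the very region being sought is discarded.

Establish a responsive window first. Transfect 100 ng each of effector and reporter per well of a 24-well plate, and collect lysates about 9 hours later. Membrane proteins that signal indirectly can already give useful output by then. Where material permits, also prepare a twofold effector series for 24 hours, beginning near 6 ng and keeping reporter and total DNA unchanged.

Select a condition in which the constructs clearly exceed empty vector yet would give more signal with more time or plasmid. There, calculate relative activity as (chimera/control) divided by (parent/control), and verify comparable protein abundance. Prioritize regions whose replacement raises this ratio early and at low doses, even if the advantage disappears at high doses.

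Support for the 9-hour figure is narrow. Recheck the window whenever the cell line or reporter changes.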